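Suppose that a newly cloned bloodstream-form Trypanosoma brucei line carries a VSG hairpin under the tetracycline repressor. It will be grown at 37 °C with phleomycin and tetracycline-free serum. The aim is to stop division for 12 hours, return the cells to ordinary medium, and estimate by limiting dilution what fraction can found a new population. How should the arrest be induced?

The treatment here must both start and stop on command. Once a response is maximal, extra agent adds nothing to it, but does add to the residue left after removal. A dose chosen only to guarantee the start may therefore blur the stop.

In this case, residual inducer could keep VSG suppressed beyond the intended 12 hours. Any cells lost during that extension would leave empty wells, and the fraction able to recover would be underestimated. This is a plausible risk rather than an established outcome.

The choice of inducer has to come from experience. Tetracycline, being less stable and a weaker binder, looks easier to remove, but it takes about 2 ng/ml and reportedly gives more variable arrest, possibly because of solubility or permeability. Doxycycline at about 300 pg/ml gives full arrest and is cleared well enough for regrowth.

Use doxycycline, then, and find this clone's own minimum, because those values come from a single line. Set up 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml alongside 1 µg/ml tetracycline, and select the lowest concentration that reproduces full arrest every time. Apply it to 3×10^5 cells per ml for 12 hours, pellet, wash in 20 ml of medium, and plate tenfold dilutions beside washed, uninduced controls.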